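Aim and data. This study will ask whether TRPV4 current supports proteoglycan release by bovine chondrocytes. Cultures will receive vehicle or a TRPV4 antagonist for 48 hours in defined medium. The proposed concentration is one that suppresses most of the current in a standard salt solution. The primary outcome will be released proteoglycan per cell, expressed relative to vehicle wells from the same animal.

Dose confirmation will precede the outcome analysis, because weak block in culture could produce a false negative. The saline dose of WAY 123,398 loses much of its effect in warm, serum-free Opti-MEM, as measured on hERG1 in HEK cells. Whether this extends to TRPV4 antagonists is not established.

The proposed concentration and a higher one will each be tested fresh in saline, after 15 minutes in defined medium at 37°C, and after 48 hours with chondrocytes. Block in voltage-clamped TRPV4-expressing cells will be calculated as 100 × (1 − treated current / current in matching drug-free solution).

If block is maintained, the proposed concentration will be retained. Otherwise, release will be analysed against measured block across a series reaching a concentration that remains effective. Specificity will then be assessed with a second antagonist, cell counts, another secreted product, and TRPV4-negative cells expressing related channels, including at the highest dose.

Unchanged release will count against a role for the current only where strong block is verified in incubated medium. Any other null will be reported as inconclusive.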